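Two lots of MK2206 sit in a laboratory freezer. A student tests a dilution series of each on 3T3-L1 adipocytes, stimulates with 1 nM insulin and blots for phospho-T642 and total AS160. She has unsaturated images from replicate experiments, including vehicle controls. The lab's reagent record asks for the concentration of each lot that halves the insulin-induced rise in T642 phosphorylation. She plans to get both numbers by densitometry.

Use the densitometry as planned.

**1. How should she calculate the two values?**

She should subtract background and divide each phospho-T642 signal by total AS160. Next, she subtracts the unstimulated ratio and expresses the result as a fraction of the insulin-induced rise with vehicle. Fitting that fraction against log concentration gives the point where each curve crosses 0.5. She should report the variation between replicates too.

**2. When would these bands be a poor guide to dose?**

They would mislead if she wanted to block Glut4 translocation, which can be abolished while much T642 phosphorylation survives. Titrating away the band would then use excess drug. She would instead choose the dose from surface Glut4 and confirm rescue by resistant Akt2-W80A. Labs differ in what they find on this point, so she would need to check it in her cells.

**3. Why does that concern not apply here?**

The record asks about T642 phosphorylation itself, which her blots measure directly. She is inferring nothing about Glut4, so she needs neither imaging nor rescue to complete it.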